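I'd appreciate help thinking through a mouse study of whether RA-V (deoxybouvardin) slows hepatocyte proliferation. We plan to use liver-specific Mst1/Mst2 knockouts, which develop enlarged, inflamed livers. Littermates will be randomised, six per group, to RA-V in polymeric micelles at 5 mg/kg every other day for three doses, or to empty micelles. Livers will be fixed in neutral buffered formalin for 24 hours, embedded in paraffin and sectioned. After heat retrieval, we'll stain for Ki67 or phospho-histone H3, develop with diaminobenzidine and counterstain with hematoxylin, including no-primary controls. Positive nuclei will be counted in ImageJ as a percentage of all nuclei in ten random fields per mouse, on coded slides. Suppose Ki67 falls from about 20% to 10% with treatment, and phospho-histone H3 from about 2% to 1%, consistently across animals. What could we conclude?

Your counts include every nucleus, so I would first ask which cells are dividing. These knockout livers contain abundant macrophages and other leukocytes, along with expanded ductular or progenitor cells, and all can express both markers. Empty micelles and littermates match that background at the start, but it only cancels if RA-V leaves those cells alone. A protein synthesis inhibitor with anti-inflammatory activity may well affect them, especially when delivered in micelles that liver macrophages can take up.

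The effect could be large enough to explain everything. As a rough illustration, suppose half the nuclei belong to hepatocytes, with 10% labelled in both groups. A fall from 30% to 10% among the remaining cells would give exactly your overall fall from 20% to 10%. Losing infiltrating cells would also change the denominator. Phospho-histone H3 shares this ambiguity, so its agreement does not resolve it, and neither do no-primary controls.

You could conclude that RA-V roughly halves the proliferating fraction of all liver cells, but you could not yet assign that to hepatocytes. Co-stain spare sections for HNF4α with Ki67 or phospho-histone H3, and count double-positive nuclei as a percentage of HNF4α-positive nuclei, using CD45 and CK19 to identify the other populations. A fall in that index would support your claim.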